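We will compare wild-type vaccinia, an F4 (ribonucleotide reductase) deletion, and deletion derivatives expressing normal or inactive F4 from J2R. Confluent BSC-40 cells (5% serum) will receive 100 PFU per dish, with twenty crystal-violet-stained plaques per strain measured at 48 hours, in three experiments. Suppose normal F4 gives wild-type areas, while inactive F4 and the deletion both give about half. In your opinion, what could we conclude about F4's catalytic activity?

Your most informative comparison is between the two derivatives, because they share the F4 deletion and the insertion site and differ only in whether the F4 is active. One thing to consider is that inserting at J2R disrupts thymidine kinase, another source of nucleotides, which could shrink plaques by itself. To explain your result, that loss would have to cost about half the plaque area. Yet the derivative with normal F4 has the same disruption and reaches wild-type size, so the cost is small in these cells when F4 works. Thymidine kinase could matter more when F4 is inactive, but to conceal a noncatalytic rescue it would have to cancel that benefit almost exactly, which is a less economical explanation.

The other consideration is whether the inactive protein is actually present and folded, since an unstable protein would also resemble the deletion. A conservative catalytic substitution in a small reductase subunit usually preserves the fold, and expression from the same site is evidently sufficient for normal F4. I think a severe loss of protein is unlikely, and a blot of the two derivatives would confirm comparable amounts.

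I would conclude that F4's catalytic activity is needed for full-sized plaques in BSC-40 cells under these conditions. Rescue by normal F4 ties the defect to loss of that protein rather than to effects on neighbouring genes, and the inactive version provides no detectable benefit over having none. The activity is not essential for plaque formation, since both defective viruses still spread, presumably using host reductase. The result gives no sign of an additional dominant-negative effect on plaque area, and it leaves open whether F4 has other roles in other cells or in animals.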